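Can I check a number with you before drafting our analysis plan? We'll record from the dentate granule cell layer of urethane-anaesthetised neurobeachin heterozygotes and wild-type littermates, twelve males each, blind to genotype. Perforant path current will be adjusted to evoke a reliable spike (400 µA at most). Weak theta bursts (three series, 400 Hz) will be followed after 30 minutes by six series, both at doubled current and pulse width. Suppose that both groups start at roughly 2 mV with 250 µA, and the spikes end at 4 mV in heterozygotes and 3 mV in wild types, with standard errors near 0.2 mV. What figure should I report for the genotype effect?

The detail that catches my eye is that current is set for each animal and then doubled for induction. If one genotype needed more current, it would also get stronger theta bursts, and if it started with a smaller spike, it would have more room to grow and a smaller denominator. Either could distort percentage potentiation.

For that to explain your result, though, the groups would have to differ in current or baseline, and in your scenario they don't. Both start at about 2 mV with 250 µA, so both receive about 500 µA at the same doubled pulse width, well matched in induction and starting point. Setting the current blind also prevents you from favouring either group. Individual adjustment doesn't account for the extra millivolt, and the direct calculation stands.

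Heterozygotes go from 2 to 4 mV, reaching 200% of baseline, while wild types go from 2 to 3 mV, reaching 150%. The genotype effect is therefore about 50 percentage points of baseline, or 1 mV. With standard errors of 0.2 mV in each group, the standard error of the difference is about 0.28 mV. On 22 degrees of freedom, that gives a 95% confidence interval of roughly 0.4 to 1.6 mV, equivalent to roughly 20 to 80 percentage points, and a p value near 0.002.

In the plan, specify that each mouse is normalised to its own baseline and averaged over a fixed final window, with the animal as the unit of analysis. The exact interval will come from those individual values. I would report that population spike potentiation after the full weak-then-strong protocol was about 50 percentage points greater in heterozygotes, a 100% increase compared with 50% in wild types.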